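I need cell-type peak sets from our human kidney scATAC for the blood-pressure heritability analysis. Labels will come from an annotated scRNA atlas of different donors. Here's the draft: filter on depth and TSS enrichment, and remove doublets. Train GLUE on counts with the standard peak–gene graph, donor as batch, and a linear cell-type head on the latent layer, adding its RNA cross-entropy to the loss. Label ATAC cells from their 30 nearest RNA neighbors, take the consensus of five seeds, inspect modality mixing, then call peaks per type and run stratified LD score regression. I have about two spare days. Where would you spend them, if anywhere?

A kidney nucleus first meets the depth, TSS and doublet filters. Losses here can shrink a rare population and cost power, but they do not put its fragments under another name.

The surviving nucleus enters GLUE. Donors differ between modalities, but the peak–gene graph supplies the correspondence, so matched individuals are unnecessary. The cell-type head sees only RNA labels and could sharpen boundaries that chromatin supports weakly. If that leaves the nucleus beside the wrong RNA cells, the vote misnames it, its fragments join another type's peaks, and the regression credits the wrong cells. Seeds can agree on such an error while the modalities look well mixed. Yet sharper boundaries could also rescue an ambiguous nucleus, so following its path identifies the head as an untested assumption without revealing its net effect.

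Here experimental evidence, limited as it is, has to take over: attaching an RNA classifier to GLUE carries a real risk of worse label transfer, even among types that both datasets contain. Why this happens is unsettled, and its size in this kidney sample would have to be measured.

Put the spare days into a run without the head, holding the five seeds and the 30-neighbor vote fixed. Annotate an ATAC-only clustering from accessibility at markers such as SLC34A1, UMOD, SLC12A3, AQP2 and NPHS2, and compare the two versions by their average recall across those types. Drop the head unless it wins by a margin larger than the seed-to-seed spread, and then call peaks.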